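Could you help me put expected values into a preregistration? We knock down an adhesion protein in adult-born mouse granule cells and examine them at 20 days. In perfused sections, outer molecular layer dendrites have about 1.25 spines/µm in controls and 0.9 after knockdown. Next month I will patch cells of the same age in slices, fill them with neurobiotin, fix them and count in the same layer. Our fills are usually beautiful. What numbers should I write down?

Your new counts will follow slicing, patching and filling, after which immature granule cells can show around 45% fewer spines, possibly through retraction. Beautiful fills cannot restore them, and spine gains in CA1 slices should not raise your forecast. Multiply both baselines by 0.56, giving about 0.7 and 0.5 spines/µm. Register the knockdown-to-control ratio, about 0.7, as your primary prediction, because both groups should drop roughly proportionally. Keep the preparations separate. The multiplier is tentative, so replace it with your own filled-to-perfused quotient after a pilot.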